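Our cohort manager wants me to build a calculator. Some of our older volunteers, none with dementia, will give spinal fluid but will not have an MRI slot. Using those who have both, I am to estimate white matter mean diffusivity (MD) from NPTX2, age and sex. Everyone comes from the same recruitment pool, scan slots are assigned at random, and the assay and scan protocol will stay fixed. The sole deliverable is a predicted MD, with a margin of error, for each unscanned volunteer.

This pairing makes me think of the ventricles. In older adults without dementia, the association between low NPTX2 and high MD weakens, and usually loses significance, when ventricular volume enters the model. If I were giving the slope a biological meaning, I would report it with and without ventricular volume adjusted for head size.

But all I owe is a prediction, for the same population measured in the same way. Large ventricles may dilute the protein and contaminate voxels, or degeneration may alter all three quantities. That is unresolved, and it makes no difference here. Under either explanation, measured NPTX2 carries the same information about measured MD, and the ordinary model uses it properly.

These are my steps.

1. I'll apply the normal assay and image quality checks, then extract MD with our standard white matter mask.
2. I'll regress MD on NPTX2, age and sex in the volunteers who have both measurements.
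3. I'll inspect the residuals for curvature, uneven spread and influential points.
4. I'll estimate prediction error by cross-validation, repeating any modeling choices within each training fold. Comparing this with a model using only age and sex will show what the protein adds.
5. I'll check that the 95% prediction intervals cover about that share of held-out values.
6. I'll refit on all the scanned volunteers and produce a prediction and interval for everyone else, flagging inputs outside the training range.

The documentation will say that the calculator predicts measured MD for this population, assay and protocol, and makes no claim about mechanism. I'm going ahead with the usual regression, without a ventricular term.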